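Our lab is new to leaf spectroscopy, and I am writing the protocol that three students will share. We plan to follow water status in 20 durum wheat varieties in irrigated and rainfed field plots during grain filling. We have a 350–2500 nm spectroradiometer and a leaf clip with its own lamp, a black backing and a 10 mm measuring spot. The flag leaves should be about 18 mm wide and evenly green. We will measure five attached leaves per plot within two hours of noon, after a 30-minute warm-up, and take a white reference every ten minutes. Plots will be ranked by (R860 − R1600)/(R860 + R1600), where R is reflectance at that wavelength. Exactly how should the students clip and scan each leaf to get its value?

The usual method is a quick scan of the upper surface at mid-blade, but several details could upset it here.

Avoiding the midrib is common advice. However, half of an 18 mm leaf is 18 ÷ 2 = 9 mm, narrower than the 10 mm spot, so the attempt would expose the backing. A centered spot leaves (18 − 10) ÷ 2 = 4 mm on each side. Including the midrib consistently is the better choice.

Light passing through the leaf could return and inflate reflectance, but the black backing largely prevents this. The clip excludes sunlight, the warm-up and white references address drift, and even greenness gives little reason to sample several positions.

Longer scanning might seem to improve precision, yet the lamp heats the enclosed tissue and could gradually dry it. Both wavelengths give strong signals, so prolonged averaging gains little. Rainfed leaves may roll, but gentle flattening restores coverage, whereas rejecting them would bias the sample toward wetter plants.

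Each student should therefore choose an intact, dry, attached flag leaf and find the point halfway between its base and tip, without rubbing off the wax. The leaf should lie flat in a single layer against the black backing, with its upper surface facing the lamp, its midrib centered and its long axis always in the same direction through the clip. After closing the clip gently and confirming that the spot is fully covered, the student should let the display refresh, save one spectrum averaged over about ten internal scans, and release the leaf within a few seconds. The index is calculated for each leaf, and the five values are averaged for the plot.

This should give repeatable values with high confidence, generally higher for leaves holding more water per unit area. Since thicker leaves can also score higher, the one precaution is to judge drought response by comparing each variety's rainfed value with its own irrigated value.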